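Dear Mira,

A caveola is a membrane pit about 100 nm wide, and it often sits beside a different pit coated with clathrin. Even a super-resolution microscope can blur a protein on the clathrin rim into the caveola. Only by labelling clathrin too can you see whose protein it is.

Something similar happens when a reporter gene is delivered to a sheet of epithelial cells. Stray cells lying on top light up, and a flattened image scores them as part of the sheet. Side views expose them. In both cases, whatever the method cannot separate from the target is added to its account. Now to your plan.

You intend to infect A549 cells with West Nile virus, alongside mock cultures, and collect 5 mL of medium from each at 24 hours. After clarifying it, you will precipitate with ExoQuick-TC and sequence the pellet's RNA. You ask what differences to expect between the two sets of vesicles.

Your pellet is the flattened image, and virions are the stray cells. They precipitate with vesicles, in the infected samples only. Expect viral reads, and possibly virion-associated host RNAs that masquerade as newly loaded cargo. Deleting viral reads will not identify those host RNAs.

Unlike the microscopists, you have no view that sorts the signal afterwards, so remove the neighbour beforehand. It happens that these virions break at a temperature that vesicles survive. Add RNase A to the clarified medium at 1 U/mL, with no detergent, then heat at 56°C for an hour. Heat alone ends detectable infectivity but leaves traces of viral RNA. Spin at 3,000 × g for 15 minutes at 4°C, precipitate the supernatant, and lyse the pellet directly in strong denaturant. Treat the mocks identically, and confirm on a spare aliquot that viral RT-PCR turns negative while vesicles remain.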